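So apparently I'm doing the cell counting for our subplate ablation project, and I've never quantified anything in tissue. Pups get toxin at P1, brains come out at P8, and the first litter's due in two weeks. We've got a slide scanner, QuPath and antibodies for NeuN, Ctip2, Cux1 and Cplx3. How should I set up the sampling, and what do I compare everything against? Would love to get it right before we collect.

Compare against toxin-treated littermates lacking the receptor (or control-toxin littermates, for an immunotoxin). Aim for six pups per group across at least three litters, treating each pup as one data point.

For Cre/DTR, map a reporter at P1 before assuming any layer is spared, since faintly labelled cells can be toxin-sensitive yet look negative by P8. Off-target death may peak late and briefly, so ideally collect extra pups daily for cleaved caspase-3.

Cut 40 µm coronal sections, take every sixth from a random start, and analyse four to six matched levels. In QuPath, draw 500 µm wide columns from pia to white matter. Count Cplx3 for subplate loss, Ctip2 and Cux1 for deep and upper layers, and NeuN for neurons in each layer, remembering that it's weaker in immature cells. Report cells per column and cortical thickness, since shrinkage inflates density.

Work blind, stain groups together and keep scan settings fixed. Before the litter arrives, practise on spare P8 tissue and check automated detection against hand counts. If nuclei merge, cut thinner or use confocal.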